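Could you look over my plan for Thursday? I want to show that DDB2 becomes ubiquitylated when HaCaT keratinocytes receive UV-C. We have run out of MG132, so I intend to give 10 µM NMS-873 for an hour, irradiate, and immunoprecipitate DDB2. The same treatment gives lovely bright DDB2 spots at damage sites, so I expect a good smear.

Leave out the pretreatment. Blocking p97, like blocking the proteasome, can strongly suppress UV-induced ubiquitylation, probably by exhausting free ubiquitin before you irradiate. Your brighter spots could contain more DDB2 carrying less ubiquitin.

Harvest 15 minutes after 30 J/m², using denaturing lysis and nuclease digestion. Divide the smear by recovered DDB2, then normalize to unirradiated vehicle.

Findings vary between labs, so test your pretreatment beside vehicle, each with and without UV. If it weakens induction, keep it out of your detection protocol.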